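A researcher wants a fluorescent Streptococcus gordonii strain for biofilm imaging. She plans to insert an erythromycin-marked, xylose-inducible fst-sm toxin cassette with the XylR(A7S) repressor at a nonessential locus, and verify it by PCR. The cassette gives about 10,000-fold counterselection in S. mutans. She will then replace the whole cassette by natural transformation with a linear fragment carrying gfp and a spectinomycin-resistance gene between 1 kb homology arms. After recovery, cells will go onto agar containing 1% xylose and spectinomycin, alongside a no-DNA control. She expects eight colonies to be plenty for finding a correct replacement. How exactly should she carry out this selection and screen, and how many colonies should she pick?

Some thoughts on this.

My first doubt is whether the S. mutans counterselection figure transfers, since xylose uptake, repression and toxin sensitivity could all differ in S. gordonii. The cassette could also acquire inactivating mutations. In a markerless replacement, either problem could bury the desired cells among surviving parents. Here, though, the incoming fragment carries spectinomycin resistance, so untransformed cells should fail to grow even if xylose does nothing.

What else could make a colony? Spontaneous spectinomycin resistance should be rare relative to natural transformation with 1 kb arms, and the no-DNA plate will reveal it. A linear fragment cannot replicate, and insertion elsewhere should be much rarer than the intended double crossover. Leaky toxin expression could hamper the intermediate strain, but replacement removes that burden. Fresh transformants may briefly retain the cassette on another chromosome copy or in neighbouring cells of a chain, which ordinary recovery and restreaking should resolve.

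I would therefore proceed as planned, and I am confident that eight colonies will be ample. Even if only half were correct, the chance of missing with all eight would be one in 256, and I expect most to be correct.

She should transform competent cells with the fragment, treat the no-DNA sample identically, and allow about two to three hours of recovery without xylose or antibiotics. Then she can plate undiluted and diluted samples on 1% xylose with her usual selective spectinomycin concentration, omitting erythromycin, and incubate for one to two days at 37 °C in 5% carbon dioxide. With the control blank or nearly so, she should pick eight separate colonies, restreak on spectinomycin and patch for erythromycin sensitivity. PCR across both junctions, using primers outside the arms, will confirm the replacement. Finally, she should check fluorescence in aerated cells and freeze one or two verified clones.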